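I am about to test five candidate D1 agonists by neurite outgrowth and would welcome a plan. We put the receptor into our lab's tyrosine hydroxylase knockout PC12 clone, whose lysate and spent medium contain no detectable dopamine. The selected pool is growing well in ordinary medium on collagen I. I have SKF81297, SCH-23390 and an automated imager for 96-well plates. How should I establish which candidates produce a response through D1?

A conventional comparison with vehicle will serve you well. The usual worry with D1 in PC12 cells is that they supply their own dopamine, which appears to drive outgrowth before any compound is added. That is why dopamine-producing lines are kept in haloperidol and then switched to reserpine for testing. Your clone lacks tyrosine hydroxylase and has no detectable dopamine, so there is no supply to block or deplete. Leave both drugs out, especially as haloperidol carryover could weaken a real response.

Continue with your ordinary medium and seed sparsely enough for the imager to trace individual cells. On the following day, add a dilution series of each candidate, holding the solvent concentration constant. Give every plate vehicle wells and a positive control of 10 µM SKF81297. Image after 48–72 hours, divide total neurite length by cell count, and subtract the plate's vehicle mean.

Finally, retest active candidates with SCH-23390 and in the knockout clone without the receptor. Outgrowth mediated by D1 should be suppressed in the first case and missing in the second.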